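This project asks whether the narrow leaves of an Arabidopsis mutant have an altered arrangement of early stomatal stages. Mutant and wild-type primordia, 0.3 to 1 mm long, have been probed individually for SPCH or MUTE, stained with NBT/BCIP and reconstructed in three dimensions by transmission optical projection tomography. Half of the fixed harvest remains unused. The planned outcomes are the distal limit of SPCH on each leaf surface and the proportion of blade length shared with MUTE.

Each reconstruction is calculated from light absorbed by precipitate. Crowded basal SPCH cells stain readily, whereas isolated distal cells may leave no detectable deposit and so never enter the volume. Both outcomes could therefore be underestimated, and we will use tomography only to describe broad patterns.

The primary measurements will come from the reserved tissue, hybridized with single DIG probes and detected with peroxidase-driven deposition of Alexa Fluor 488 tyramide. We will quench endogenous peroxidase beforehand and choose reaction conditions that give no sense signal. Specimens will spend two days in 1% Calcofluor White in ClearSee before sequential-channel confocal imaging of their full length.

A cell will count as positive when clustered dots lie within its walls and orthogonal views place it in the epidermis. We will divide its distance from the base by primordium length, then estimate regional overlap from size-matched specimens of each genotype.

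Because evidence for this detection gap is sparse, we will check agreement between methods within each genotype and apply no numerical correction to the tomograms.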